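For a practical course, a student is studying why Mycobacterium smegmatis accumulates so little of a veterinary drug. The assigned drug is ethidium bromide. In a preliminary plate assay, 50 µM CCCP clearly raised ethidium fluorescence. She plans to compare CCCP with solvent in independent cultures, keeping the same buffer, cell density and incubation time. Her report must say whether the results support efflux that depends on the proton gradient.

**1. When can a CCCP comparison mislead, and does that concern apply here?**

Trouble arises when CCCP is validated with ethidium and a null for some other drug is then taken to exclude proton-driven pumps or implicate ATP-driven ones. The substrates may respond differently, and changes in density or timing might weaken CCCP. Evidence for that failure is limited, but such a null calls for transporter knockdowns, live and fixed comparisons, and complementation with active and inactive protein. Here the drug is ethidium itself, and it already responds under the intended conditions. Nothing is being carried between compounds or assays, so her ordinary comparison is appropriate.

**2. How should she carry it out?**

She should grow at least three independent cultures, wash them, and resuspend them at the preliminary assay's optical density. She then splits each suspension, adding 50 µM CCCP to one portion and an equal volume of solvent to the other. Both receive the same ethidium concentration as before. Cell-free wells containing ethidium with CCCP or solvent provide the blanks.

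She should read fluorescence over the established interval at constant temperature, having chosen her comparison time beforehand. For each portion, she calculates F = (sample fluorescence − matching blank) / optical density. For each culture, she calculates F(CCCP) / F(solvent). She then reports the individual ratios, their average and their spread, together with the time courses.

**3. What may she conclude?**

Ratios consistently above one support the usual interpretation that efflux dependent on the proton gradient limits ethidium accumulation. She should describe fluorescence as an indicator of accumulation, since it depends on dye binding to nucleic acids. The assay does not identify a transporter or prove its immediate energy source, because CCCP disturbs cellular energy broadly. Her assignment requires neither claim, so she can complete it without knockdowns or fixed cells.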